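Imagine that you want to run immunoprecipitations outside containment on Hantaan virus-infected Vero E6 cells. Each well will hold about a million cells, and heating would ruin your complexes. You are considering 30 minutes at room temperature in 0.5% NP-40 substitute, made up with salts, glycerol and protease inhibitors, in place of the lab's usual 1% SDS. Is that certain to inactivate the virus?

No. You've picked the right detergent to start with, though. Stay with unheated SDS and you could walk out carrying live virus, because infected monolayers can remain infectious in it even when free virus doesn't. Harshness is no guarantee.

The milder NP-40 substitute leaves no detectable virus when you put 100 µl on a drained monolayer of about 240,000 cells for half an hour. But look at what you've changed. You have roughly four times the cells, and a complete buffer. You can't assume the result carries over.

So take three of your most heavily infected wells and lyse them exactly as you intend to. Remove the detergent by ultrafiltration, culture what's retained on fresh cells for seven to nine days, and run an immuno-plaque assay. Passage anything negative. Believe those negatives only if virus grows from both your controls, PBS-treated infected cells and processed uninfected lysate with a small virus spike.

If even one treated well yields virus, reject the protocol. Carry nothing out until you have a pass and biosafety approval.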